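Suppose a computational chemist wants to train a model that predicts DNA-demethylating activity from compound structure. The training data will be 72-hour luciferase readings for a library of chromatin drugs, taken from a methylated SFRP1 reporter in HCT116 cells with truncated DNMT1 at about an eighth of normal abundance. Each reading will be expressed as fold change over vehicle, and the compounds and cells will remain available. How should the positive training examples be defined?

Start with the routes to a bright well. DNMT1 inhibitors lower methylation and raise the signal from a fewfold to a few hundredfold, depending on dose. In these cells, EZH2, EED and class I HDAC inhibitors can raise it roughly tenfold or more with methylation unchanged. Those sizes describe a particularly responsive clone and may differ in this one.

The number of hits is therefore H = D + N, where D counts hits that demethylate and N counts those that do not. Labeling every hit positive makes a fraction N/H of the positive labels wrong, and teaches the model to favor histone-directed compounds.

To learn whether to expect such hits, measure expression in this line and its parent after 72 hours of vehicle, 1 µM tazemetostat, 300 nM mocetinostat or 200 nM decitabine. Activation by tazemetostat or mocetinostat says to expect them.

Since the signal ranges overlap, identifying D takes a second measurement. Bisulfite-sequence the promoter for each hit and calculate Δm = treated methylation − vehicle methylation. Use as positive examples only the compounds whose Δm is reproducibly below zero.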